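A neurophysiologist would naturally assume that blocking chloride channels keeps chloride out of a neuron. Yet one such blocker can raise the internal level. It also makes the cell's voltage less negative, which probably draws chloride in by routes that remain open.

An immunologist may likewise expect an RNA designed to silence one family of ancient viral remnants in our genome to spare the others. Distant families can fall too, possibly through shared inflammatory feedback, exaggerating the chosen family's direct importance. The mechanisms differ, but both measurements include changes beyond the intended target.

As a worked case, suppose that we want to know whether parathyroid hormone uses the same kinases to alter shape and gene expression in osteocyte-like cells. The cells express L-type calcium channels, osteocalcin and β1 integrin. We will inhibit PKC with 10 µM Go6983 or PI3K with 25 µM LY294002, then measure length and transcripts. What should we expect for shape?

Each drug, like the chloride blocker or silencing RNA, is being trusted to change just one thing. Expect both to prevent elongation, inviting the conclusion that shape requires both kinases. However, both reportedly affect L-type channels, and channel blockers prevent elongation while sparing most gene responses examined. The apparent two-kinase branch may be a single channel branch.

Replication, viability and reduced phosphorylation cannot distinguish these accounts. Unlike feedback, which any effective silencing RNA would trigger, a drug's side effect can often be escaped by changing chemistry. Use an unrelated PKC inhibitor and replenished wortmannin, up to 1 µM, verifying kinase suppression. Test the activator PMA alone, and titrate nifedipine and diltiazem. Score shape and transcripts separately, assigning a kinase to either only when independent perturbations agree.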